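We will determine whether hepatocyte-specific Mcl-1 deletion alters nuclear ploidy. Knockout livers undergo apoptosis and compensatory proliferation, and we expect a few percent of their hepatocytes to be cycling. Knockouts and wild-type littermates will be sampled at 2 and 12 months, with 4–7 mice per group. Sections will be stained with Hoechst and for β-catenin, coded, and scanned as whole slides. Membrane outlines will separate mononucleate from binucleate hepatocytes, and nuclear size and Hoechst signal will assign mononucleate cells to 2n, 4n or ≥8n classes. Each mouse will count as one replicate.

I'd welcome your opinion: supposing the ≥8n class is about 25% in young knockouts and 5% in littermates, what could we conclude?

The design uses littermates, coded whole-slide scoring and the mouse as the replicate, and the membrane stain keeps binucleate cells from being mistaken for cells with one large nucleus.

Because knockout livers proliferate more, some of their nuclei will have temporarily doubled DNA, and a 4n cell in G2 would be scored as 8n. However, only a few percent of hepatocytes are expected to be cycling, only some of those will be in late S, G2 or mitosis, and diploid cells at those stages would reach only the 4n class. This could add roughly one or two percentage points. Even misclassifying every cycling cell would fall far short of the 20-point gap, so it does not change the interpretation.

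Provided the difference is consistent across mice, you could conclude that hepatocyte Mcl-1 deletion markedly increases nuclear polyploidy by 2 months, with about a fivefold rise in the proportion of mononucleate hepatocytes at ≥8n.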